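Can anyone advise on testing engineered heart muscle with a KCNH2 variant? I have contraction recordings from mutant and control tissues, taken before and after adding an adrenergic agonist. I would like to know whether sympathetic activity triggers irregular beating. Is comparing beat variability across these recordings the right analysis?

Your recordings arise from direct stimulation of muscle receptors, which skips the nerves. KCNH2 variants can make sympathetic neurons hyperactive, so isoprenaline may steady tissue that neuronal activation would make irregular, even under propranolol.

Fuse variant-carrying sympathetic organoids to your muscle. Record baseline, block cholinergic input with 100 nM atropine, and activate the neurons with 30 µM nicotine. Compare interbeat interval standard deviation in the first 30 seconds with baseline and with innervated controls. Few variants have been examined, so check yours by also pairing mutant neurons with healthy muscle.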